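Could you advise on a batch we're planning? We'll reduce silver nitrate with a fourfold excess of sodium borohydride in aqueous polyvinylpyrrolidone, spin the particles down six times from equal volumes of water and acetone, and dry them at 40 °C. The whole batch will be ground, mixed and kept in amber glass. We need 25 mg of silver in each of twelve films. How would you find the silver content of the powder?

Most people would first ask whether a few milligrams can represent the batch, but your grinding and mixing should see to that.

I'd look harder at the workup, which collects whatever is insoluble, because the customary next move is to burn off the polymer and treat the entire remainder as product. When an impurity both travels with the target and registers in the measurement, the target gets credit for it. This happens when virus-like particles are tagged with dye: vesicles that purify with them can take up most of the label, so the overall glow greatly exaggerates how well the intended particles were tagged.

Your fellow traveller is sodium borate, which is what the borohydride becomes. Each wash can dissolve it and then throw it down again, so six rounds are no guarantee. Weighed as metal, it would leave all twelve films below 25 mg.

Heating drives water out of borate but leaves the salt, so treat any thermogravimetric plateau, however flat, as an upper bound on silver. There is no dependable standard correction. Dissolve a weighed sample in nitric acid, measure silver by plasma emission or thiocyanate titration, and divide 25 mg by that fraction. If the salt itself would be unwelcome in your films, ultrafilter the particles in water alone, dry them and assay again before weighing.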